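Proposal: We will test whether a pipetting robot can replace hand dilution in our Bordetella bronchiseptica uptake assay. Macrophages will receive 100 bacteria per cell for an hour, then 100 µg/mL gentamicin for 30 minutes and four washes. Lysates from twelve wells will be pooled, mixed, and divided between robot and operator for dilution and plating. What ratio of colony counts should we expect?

Review: Antibiotic carried onto the agar is the obvious worry, but four washes before lysis deal with that.

More interesting is the reliance on a killing step to separate inside from outside. Anything external that escapes such a step is recovered with the contents and exaggerates entry. B. bronchiseptica can need about 1 mg/mL gentamicin over 30 minutes, tenfold the proposed dose, and internal recovery can be just 0.01% of input. Measuring uptake therefore calls for titration to no survivors, with no centrifugation of cytotoxic strains onto the cells.

However, survivors mislead only when a conclusion depends on where the colonies came from. They may well be present here, but robot and operator draw on one mixed lysate, and a surface bacterium tests pipetting as well as an internal one. Expect a ratio of one, within counting error, if both dilute accurately. I recommend proceeding as written.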